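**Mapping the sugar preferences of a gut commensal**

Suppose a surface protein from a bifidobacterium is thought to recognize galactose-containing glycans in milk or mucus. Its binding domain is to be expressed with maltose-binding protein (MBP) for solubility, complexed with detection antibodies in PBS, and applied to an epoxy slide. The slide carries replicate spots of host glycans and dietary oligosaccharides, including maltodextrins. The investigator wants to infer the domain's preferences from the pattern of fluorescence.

Such a fusion contains two carbohydrate-binding proteins, and the scanner cannot tell them apart. Adding 10 mM maltose suppresses most of the MBP contribution, but signals remain on maltotriose and longer maltodextrins. In a gut bacterium, these invite a plausible but unsupported story about starch recognition. Maltotriose removes the visible tag signals, probably because MBP binds it about sixfold more tightly.

Form the antibody complexes for 15 minutes on ice in PBS at pH 7.4 containing 0.1% BSA and 10 mM maltotriose. Apply them to the slide, and include competitor in each wash. Probe parallel arrays with the tag alone, with and without maltotriose, at equal molarity and with identical detection. The competitor should extinguish the tag's maltodextrin spots, and any that survive are excluded. Assign a glycan to the domain only if every replicate is positive and the blocked tag is negative.

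Real starch recognition needs a separate test, because maltotriose could inhibit it too. Apply an MBP-free domain without competitor, and include α-glucans in the profile only if that preparation binds them.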